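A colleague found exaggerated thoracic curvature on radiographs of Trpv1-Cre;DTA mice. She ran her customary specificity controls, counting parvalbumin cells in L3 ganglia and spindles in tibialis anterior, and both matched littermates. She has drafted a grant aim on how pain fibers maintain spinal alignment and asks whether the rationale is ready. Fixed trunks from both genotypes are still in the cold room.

As drafted, the aim could credit pain fibers with a job done by back proprioceptors. Some of those neurons express Trpv1 before birth, so this cross can kill them too. Her controls would miss that. Tibialis anterior is supplied by a molecularly different subtype, and back-type cells are only about a tenth of L3 proprioceptors. Losing half would lower her count by about 5%.

She should return to the stored trunks and compare genotypes in three places.

1. Count parvalbumin/Runx3 neurons per ganglion at T6-T9, where the same loss would approach 30%.
2. Stain matched erector spinae regions for VGLUT1 and neurofilament. Report absolute numbers of innervated spindles and tendon organs, because percentages overlook spindles that never formed.
3. Count VGLUT1 boutons on ChAT-positive motor neurons, scoring the median column (back) apart from the lateral column (limb).

If the back pathway is depleted, curvature cannot be assigned solely to missing pain input. That would not prove a proprioceptive cause, which remains untested, but the aim would need to address both explanations.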